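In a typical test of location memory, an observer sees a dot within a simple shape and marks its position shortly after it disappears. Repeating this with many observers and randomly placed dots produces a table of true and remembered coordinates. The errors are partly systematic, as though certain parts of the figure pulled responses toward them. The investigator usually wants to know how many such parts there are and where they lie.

Fitting a few prototypes cannot settle this question, because the analyst supplies their number. Adjacent regions merge and elongated ones shrink to points. One prototype per corner is as much an assumption as one per quadrant.

Serial reproduction instead amplifies the weak bias in each response until the whole distribution becomes visible.

1. Draw about 500 uniformly random starting positions.
2. Present the shape and dot for one second. After a one-second delay, collect the response with the shape randomly displaced on screen.
3. Give that response to an observer new to the chain. Repeat about 20 times, and longer if the distribution has not stabilized.
4. Smooth the last positions with a Gaussian kernel about 0.025 of image size wide.
5. Accept only peaks found in both halves of the chains and at several kernel widths.

Expect more modes than the quadrant account predicts, with graded density toward edges and vertices. Describe each region's location, strength and elongation. Always accompany a count with its smoothing and viewing time, since broad kernels fuse peaks and exposures of around a quarter of a second simplify the map.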